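A microbiologist would naturally assume that dark masses in a biofilm assay are biofilm. Yet where viruses are bursting bacteria, strains unable to make biofilm matrix also clump, and software counts them. Virus-free controls may never show this. A control exposes a visual mimic only if it experiences the conditions that produce the mimic.

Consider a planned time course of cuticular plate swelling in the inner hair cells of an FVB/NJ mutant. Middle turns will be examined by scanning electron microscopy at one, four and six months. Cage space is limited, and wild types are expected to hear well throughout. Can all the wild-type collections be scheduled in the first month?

Here too, objects will be classified by form against controls spared one condition, in this case growing older. Normal FVB/NJ plates can enlarge and show a small knob by about four months, despite good hearing. This change, unexplained and known from one colony, would inflate late scores and suggest progressive disease.

Wild types must therefore be collected at all three ages, with criteria set separately for each. A size filter can remove bacterial clumps, but older normal and swollen plates can be too alike from above. Book transmission electron microscopy of radial sections at four and six months, to separate evenly dense plates from those that are interrupted or lie at the cell's edge.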